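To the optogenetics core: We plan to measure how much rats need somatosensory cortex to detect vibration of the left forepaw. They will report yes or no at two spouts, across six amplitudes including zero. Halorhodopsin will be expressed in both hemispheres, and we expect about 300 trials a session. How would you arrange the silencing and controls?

Your stimulus is one-sided, which invites silencing one member of a balanced pair. Removing a component can also upset an equilibrium it supports, and the component gets credit for both losses. Modellers meet this when shuffling a trained network's connections: performance can collapse, probably because activity becomes unstable, making learned wiring look indispensable.

For you, silencing the right cortex could remove paw information and also tilt the choice. In mouse whisker detection, contralateral silencing can favour "no" and ipsilateral silencing "yes", probably by unbalancing downstream competitors. The ipsilateral side is then no neutral control, and comparing sides inflates the deficit. Labs' results are mixed, so for rat forepaws this is a suspicion to test.

We suggest interleaving right, left and simultaneous bilateral silencing with laser-off trials at every amplitude. Match light per site and confirm suppression by recording. Fit bias and slope for each condition, comparing each with laser-off. Look for opposite unilateral shifts in false alarms that vanish bilaterally. If they do cancel, estimate the sensory contribution from the remaining bilateral loss of slope, which may be small.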